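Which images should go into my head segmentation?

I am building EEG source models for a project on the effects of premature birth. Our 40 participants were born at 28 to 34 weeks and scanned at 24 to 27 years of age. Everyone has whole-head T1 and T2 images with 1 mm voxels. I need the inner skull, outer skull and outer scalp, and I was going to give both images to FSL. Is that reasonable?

Best answer: Yes, use both. The time to be wary of T2 is when extracting the outer scalp of babies scanned at roughly 32 to 44 weeks postmenstrual age. There it can worsen the fit from FSL's Betsurf, perhaps because the newborn scalp shows up poorly on T2, and thresholding the T1 is a better starting point.

Your participants were scanned in their twenties. However early they were born, they now have adult skulls and scalps, which is the anatomy Betsurf was designed for. T2 is also useful for the inner skull, since bone and cerebrospinal fluid are both dark on T1, whereas the fluid is bright on T2.

Run `bet T1.nii.gz subject -A2 T2.nii.gz` on images that have not been skull-stripped. This performs the registrations and calls Betsurf to produce your three surfaces. Overlay them on the scans in all three planes, looking closely around the sinuses and skull base. Confirm that the meshes are nested and do not cross, and then build your source models as planned.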